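The herbicide saflufenacil inhibits yeast that depend on a plant enzyme more strongly at pH 3 than at pH 6. Carfentrazone does the opposite. Uptake probably explains some of this. Test both on the same medium, and one may fail to stop growth, so that a sensitive enzyme seems resistant.

Now consider mouse pituitary cells forming organoids. Newborn cells can far outperform adult ones, but you would hardly know it in the medium developed for adults. That recipe holds them back, possibly by supplying factors they already make. In each case, identical treatment leaves one candidate near its best and another far from it.

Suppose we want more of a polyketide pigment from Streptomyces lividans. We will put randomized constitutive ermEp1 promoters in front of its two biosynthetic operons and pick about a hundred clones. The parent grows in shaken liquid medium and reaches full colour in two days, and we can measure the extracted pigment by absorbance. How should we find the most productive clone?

We have a hundred different candidates, and any single sampling time will favour those that peak near it. The clones stand where the herbicides and the two ages of cells stood, and the harvest is our medium. Choose two days because it suits the parent, and we may throw away a slower, richer producer.

Why suspect slower? That comes from a particular fact about pamamycins in S. albus, where such promoters can delay production from about 12 h to about 24 h and stretch it over additional days. Late transcription is the probable cause, but the evidence is narrow, and for our pigment we must check.

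So screen late, starting at about 90 h. Then follow the parent and the leaders in triplicate, every 12 h for at least 96 h, with extra samples between 12 and 30 h. Assay reporter fusions alongside to separate timing from strength, and examine balance with single replacements. Choose the winner by the pigment it gives at its own plateau.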